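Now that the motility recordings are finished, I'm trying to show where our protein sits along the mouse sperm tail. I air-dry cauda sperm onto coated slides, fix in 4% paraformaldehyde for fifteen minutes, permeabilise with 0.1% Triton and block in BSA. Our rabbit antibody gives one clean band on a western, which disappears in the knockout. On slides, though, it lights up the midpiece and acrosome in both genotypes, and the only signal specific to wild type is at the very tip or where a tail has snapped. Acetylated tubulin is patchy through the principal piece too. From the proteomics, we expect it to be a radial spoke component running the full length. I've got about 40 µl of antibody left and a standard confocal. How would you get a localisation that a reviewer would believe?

I'd open up the tail before fixing it. Specific signal at tips and breaks, together with patchy tubulin, strongly suggests that antibodies can't get past the fibrous sheath, dense fibres and mitochondria. The midpiece and acrosome staining is background, since it survives in the knockout.

Work out the conditions with acetylated tubulin alone to save your antibody. Settle sperm onto polylysine coverslips without drying, treat with 1% Triton and 2 to 5 mM DTT in PBS with protease inhibitors for 5, 15 or 30 minutes, then fix in 2% paraformaldehyde for ten minutes. DTT loosens the disulphide-linked structures around the axoneme. Alongside, try your usual fixed slides with five minutes in 1% SDS, washed thoroughly, or ten minutes in pH 6 citrate at 95 °C. Take forward the two mildest treatments that give continuous tubulin, because spokes may be harder to reach.

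To reduce background, preadsorb the diluted antibody overnight against fixed, permeabilised knockout sperm, spin hard and use the supernatant. Block with 5% serum from the secondary's host and include a secondary-only control. Coverslips inverted on 25 µl drops at 1:100 use just 0.25 µl each. Incubate overnight at 4 °C in a humid box.

For the figure, mix wild-type and knockout sperm on one coverslip, marking one beforehand with a fixable amine-reactive dye. Show identical confocal settings and intensity profiles from neck to tip for about twenty cells from each of three mice per genotype, scored blind. Continuous tubulin in the negative knockout tails shows that they were accessible too.

If staining remains patchy, use ultrastructure expansion microscopy. Its denaturation step often suits antibodies that work on westerns, and fourfold expansion lets your confocal distinguish axoneme from sheath. Either route supports an axonemal localisation, but calling it a spoke protein needs further evidence, such as co-immunoprecipitation with a known spoke component or loss in a spoke mutant.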